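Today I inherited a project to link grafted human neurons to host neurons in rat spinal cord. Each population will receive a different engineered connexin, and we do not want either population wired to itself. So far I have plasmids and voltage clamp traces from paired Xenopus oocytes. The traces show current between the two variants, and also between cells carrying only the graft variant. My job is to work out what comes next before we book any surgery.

I should test the existing pair in mammalian cells and let that decide whether to redesign. Rejecting it now would be premature, because self-coupling in oocytes can be undetectable in a mammalian host. Only one variant supports this, so ours could still fail. The traces remain useful for gating and rectification.

First, I will transfect separate HEK293FT populations with green or far-red connexin fusions and plate them together. Cells swallow docked junctions and pick up their neighbour's colour. After excluding doublets on the cytometer, I will calculate 100 × dual-labelled cells / transfected cells.

Each variant needs testing against itself, its partner, Cx36 and Cx43, with about six replicates apiece. I should expect roughly 1–3% for incompatible pairs and 12–25% for compatible ones, but my own incompatible controls set the baseline. I will also image membrane localization, since a stranded protein would look falsely selective.

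Next comes dual patch clamp in cells lacking Cx43 and Cx45, whose native currents would obscure ours. Starting with about ten pairs per condition, I will hold at −45 mV and step one cell from −160 to +70 mV. I will compare junctional current at the largest voltage difference with untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons.

This is the deciding point. If the partners couple and both self-pairings stay at background, with uncertainty too small to conceal a troublesome leak, I proceed despite the oocytes. Persistent unwanted coupling means redesign.

Finally, I will express each variant on both sides of the graft and compare physiology and behaviour with rats given no connexin or the intended pair. Only that pair should have an effect. Worms, which lack connexins, are an optional step beforehand. Indirect readouts can miss weak coupling, so I will also record from neighbouring graft neurons. Coassembly with native Cx36 will remain an open question.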